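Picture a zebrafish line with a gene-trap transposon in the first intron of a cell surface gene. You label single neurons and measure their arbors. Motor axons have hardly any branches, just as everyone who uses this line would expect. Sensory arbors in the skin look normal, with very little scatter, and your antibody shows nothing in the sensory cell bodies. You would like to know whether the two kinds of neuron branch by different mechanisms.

Now, those ruined motor axons tempt you to believe that the gene is gone. But what did the insertion remove? Nothing. The exons are still there, and some transcripts may splice past the cassette. A trickle of protein can fail one neuron and fully satisfy another, so a shared requirement looks selective. Your small error bars are no help, because every fish may have the same trickle.

So make a heritable deletion that disrupts the coding sequence early. Outcross the carriers, intercross them, and verify by western blot, with a validated antibody, that the protein is gone. Measure both kinds of neuron beside trap mutants and wild types, matching age and background and scoring heterozygotes separately. If sensory arbors now shrink, both need the gene.

And that blank stain? You looked at cell bodies at one age. Tag the endogenous protein and examine entire neurons as they grow.

Some traps really are nulls, and the evidence is too thin to predict which, so test yours for correctly spliced transcript and full-length protein. Meanwhile, say only that you detected no sensory defect with this allele.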